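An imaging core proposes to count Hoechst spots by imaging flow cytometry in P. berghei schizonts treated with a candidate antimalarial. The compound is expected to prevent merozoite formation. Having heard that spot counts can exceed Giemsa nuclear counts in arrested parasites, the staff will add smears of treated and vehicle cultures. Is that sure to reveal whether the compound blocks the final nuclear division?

**1. Will adding smears settle the matter?**

It will expose a disagreement between the stains, but it is not sure to settle what happened to the nuclei. The gap is known in late cultures of the pbsip2 conditional knockout, where upwards of a third of schizonts can carry more than ten foci and only a few percent carry as many Giemsa nuclei. That is grounds for checking a drug arrest on a different instrument, since spots alone might make a strong effect look weak.

The probable explanation is that chromosome sets separate inside nuclei that then fail to divide. However, crowded nuclei may look like one on a smear, and the two methods prepare and image cells differently.

**2. How should the paired measurement be made?**

Run synchronized treated and vehicle cultures side by side. Smear them every two hours until the vehicle parasites have matured, noting nuclear counts and merozoites separately. At the endpoint, stain aliquots for ten minutes at 37°C with Hoechst 33342 (1 µg/ml in PBS) and acquire the images.

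With sample identities hidden, apply the bins 2–5, 6–10 and more than 10 to both readouts. Start with 100 schizonts per stain and condition in each of three independent runs, and compare treated with vehicle within each readout. Assess total DNA fluorescence separately. A signal like the vehicle's weighs against a large replication block without ruling out a small one.

**3. What evidence would justify a claim about the final division?**

First, the cytometer and smears must agree on segmented vehicle schizonts, in which every nucleus holds one genome. Correct the scoring until they do. A mismatch remaining only in unsegmented cells then calls for an envelope marker or electron microscopy. Foci enclosed together indicate undivided nuclei, and foci enclosed separately indicate that the smears undercount.

The core should deliver Hoechst foci and Giemsa nuclei as distinct results, and obtain envelope images before saying whether the compound blocks that division.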